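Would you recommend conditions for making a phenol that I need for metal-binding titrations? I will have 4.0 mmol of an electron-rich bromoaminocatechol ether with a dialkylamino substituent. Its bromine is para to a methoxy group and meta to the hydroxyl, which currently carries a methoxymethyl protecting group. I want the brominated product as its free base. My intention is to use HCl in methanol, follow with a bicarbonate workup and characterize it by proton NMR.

Run the deprotection with HCl in methanol, as you intend. Your isomer, with bromine meta to the emerging hydroxyl and para to methoxy, gives a nearly quantitative yield under those conditions after a basic workup.

The compound that needs different treatment is its isomer with bromine para to the protected hydroxyl and ortho to the dialkylamino group. There, methanolic HCl puts hydrogen in place of some of the bromine and chlorine in place of some more, and the remedy is HBr generated from acetyl bromide. The position of the bromine is probably what separates the two, but your choice does not rest on that explanation, because HCl is known to work on the ring you have.

Dissolve your material in methanol, add the acid and stir until the starting ether is consumed. Concentrate, then add aqueous bicarbonate gradually until the mixture is mildly basic. Extract the product, dry the extracts and evaporate. Record your usual NMR spectrum, calculate the yield as the free base and move on to the titrations.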